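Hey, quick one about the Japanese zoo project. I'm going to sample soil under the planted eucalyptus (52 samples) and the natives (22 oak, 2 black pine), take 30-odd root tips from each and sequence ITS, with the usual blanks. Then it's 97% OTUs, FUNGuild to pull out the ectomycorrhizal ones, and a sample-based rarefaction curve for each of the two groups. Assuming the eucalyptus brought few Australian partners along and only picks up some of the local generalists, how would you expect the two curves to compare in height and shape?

Root-tip surveys were developed largely on trees such as pine and oak, whose fine roots are almost all ectomycorrhizal and whose fungi are well represented in reference databases. They also rely on the roots belonging to the tree named on the bag. Eucalyptus needs considering on each count.

Eucalypts can form arbuscular mycorrhizas too, so thirty tips might include fewer ectomycorrhizal ones. Established trees nevertheless form ordinary mantled tips, and picking those keeps effort comparable. Australian fungi might also be lost at the FUNGuild step for lack of names, but assignment works mostly at genus level, and the usual travellers, including Scleroderma, Pisolithus, Laccaria and Descolea, are well recognised. Neither effect is likely to create or reverse the contrast.

Stray native roots could matter where plantings adjoin, because oak tips in a eucalyptus sample would add rare OTUs and lift the curve's tail. Closing the gap would take substantial mixing across many samples, whereas roots directly beneath planted eucalyptus should mostly be its own. Checking a plant barcode in samples near native trees would cover the doubtful cases.

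Under the stated assumption, the eucalyptus curve should lie lower and bend towards a plateau sooner, as the same few Australian partners and local generalists recur. Occasional local fungi may keep it creeping upwards. The native curve should climb more steeply and probably still be rising at its last sample, reflecting the many infrequent partners of oak, with a small addition from the two pine samples. Heights should be compared at 24 samples, or at the smaller usable count if some fail, because the eucalyptus curve runs on to 52. Even at that endpoint, it may well remain below the native total.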